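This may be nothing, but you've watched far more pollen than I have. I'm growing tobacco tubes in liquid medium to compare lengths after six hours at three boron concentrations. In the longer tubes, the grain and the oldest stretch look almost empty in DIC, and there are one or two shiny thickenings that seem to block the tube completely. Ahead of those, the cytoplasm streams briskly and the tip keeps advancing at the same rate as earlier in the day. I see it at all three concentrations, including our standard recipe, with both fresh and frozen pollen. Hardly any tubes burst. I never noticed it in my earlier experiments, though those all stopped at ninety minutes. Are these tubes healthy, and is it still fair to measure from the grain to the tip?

Yes, they sound healthy. The shiny thickenings are callose plugs, which tubes normally lay down to keep the cytoplasm near the tip, leaving the grain and older stretch empty. Your ninety-minute experiments simply ended before they formed.

Grain to tip is still the right measurement, because the empty wall is part of what the tube grew. Trace along the curve from where it leaves the grain, straight through the plugs.

The longest tubes are the likeliest to tangle, so skipping them could hide a boron effect. Sow thinly and pick grains at random before tracing.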